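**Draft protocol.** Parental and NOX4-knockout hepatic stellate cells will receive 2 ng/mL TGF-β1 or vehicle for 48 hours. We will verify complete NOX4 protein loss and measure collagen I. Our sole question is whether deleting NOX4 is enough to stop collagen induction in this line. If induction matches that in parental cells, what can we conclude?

**Comments.** Partial editing would be the usual objection, but verifying protein loss meets it.

A preserved outcome after one deletion can conceal a replacement route, as when strong lidocaine releases a peptide from nerves lacking the channels that weaker doses need. Here NOX1 might sustain high basal peroxide, at constant expression but with more p22phox. Labs report this inconsistently, and it would need checking before any claim of oxidase independence.

You ask only whether the deletion suffices, however. If collagen is still induced, the answer is no, whatever maintains it. Proceed as drafted.

1. Confirm that NOX4 protein is absent.
2. Run the four conditions together in independent repeats.
3. Compare collagen I induction between genotypes.
4. If it persists, report that NOX4 deletion alone was insufficient to block it.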